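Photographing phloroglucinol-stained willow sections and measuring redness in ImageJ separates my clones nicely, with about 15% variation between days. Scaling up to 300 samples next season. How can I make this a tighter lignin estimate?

I'd calibrate against a chemical assay before scaling up. Phloroglucinol mainly detects cinnamaldehyde end groups, so even perfectly repeatable redness may not rank your clones by total lignin.

1. Run acetyl bromide or Klason lignin on 20 to 30 samples spanning your colour range, using debarked, extractive-free wood adjoining the sections.
2. Standardise stem age, sampling height and section thickness, say 20 to 30 microns on a sliding microtome, because thicker sections look redder.
3. Make reagent daily, using two parts 3% phloroglucinol in ethanol to one part concentrated HCl, and photograph at a fixed time, such as five minutes.
4. Lock the lamp, exposure and white balance, save TIFFs and correct against a blank field.
5. Measure green-channel optical density within xylem walls only, so lumen size doesn't affect the result. Score tension wood separately, since it is common in willow and its gelatinous layer barely stains.
6. Average three sections per sample, randomise clones across days and include sections from one reference stem in every batch to correct for drift.

If redness tracks the chemistry, use it as your screen and check about 10% of samples chemically. If it doesn't, use NIR or FTIR on milled wood with a larger chemical calibration set. Without a spectrometer, acetyl bromide on all 300 is manageable over several weeks.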